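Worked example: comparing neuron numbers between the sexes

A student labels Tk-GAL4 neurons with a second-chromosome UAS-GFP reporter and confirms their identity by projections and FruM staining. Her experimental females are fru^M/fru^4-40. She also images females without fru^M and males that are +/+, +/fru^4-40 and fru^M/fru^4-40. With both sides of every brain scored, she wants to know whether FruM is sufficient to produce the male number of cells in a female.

The ordinary comparison of group means is appropriate. Counts of these neurons understate the effect of FruM when fru^M lies opposite a wild-type allele, and they are harder to interpret when labeling introduces the hypomorphic fru^FLP. This student's females carry fru^M over the deficiency, and her labeling leaves the locus alone. She needs no further crosses to answer her question.

She should average the two hemibrain counts for each fly, plot the values by sex and genotype, and run an ANOVA followed by Tukey's test. The male groups show whether the alleles themselves affect cell number, which is normally about five or six per side. Females without fru^M should lack the cells. She should report differences with confidence intervals, since a nonsignificant test alone does not establish a match.

If the experimental females have the male number, she can conclude that FruM is sufficient to specify these cells in females. Registered tracings will show whether the main projections also match. Any claim about aggression would require a behavioral experiment.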